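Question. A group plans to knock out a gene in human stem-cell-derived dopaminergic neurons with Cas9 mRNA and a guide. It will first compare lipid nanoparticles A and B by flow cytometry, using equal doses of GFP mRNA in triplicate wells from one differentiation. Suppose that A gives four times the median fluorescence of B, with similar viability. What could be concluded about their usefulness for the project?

Model answer. The measurement and the project share their cells and carriers, but differ in what is carried. Delivery efficiency belongs to the combination of carrier and cargo, so an advantage measured with one cargo may grow, vanish or invert with another.

The result would show that both the uptake and expression of one short transcript, taken together, favour A. The project requires a far longer transcript and a small guide to act in the same neuron. Calling A the better editor could therefore mean throwing away the more useful particle.

It is tempting to argue that A's lead will at worst narrow as editing saturates. Saturation alone would indeed preserve the order, but in neurons a formulation this far ahead on GFP can give less than half its rival's editing. No saturation correction predicts that. Cargo-specific packaging, protection or release may be responsible, although none is proven. Nor does it follow that B is better. Both the direction and the size of the editing difference remain unknown.

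The group should keep B until editing has been compared. It should load both particles with Cas9 mRNA and the same modified guide, 1:1 by mass, and treat at least three wells each at 125 ng total RNA per 20,000 cells and at a lower dose. After about two weeks, it should take the ratio of mean indel fractions at each dose, check viability, and repeat with fresh particles and neurons. If the gap lies within batch variation, toxicity and cost should decide.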